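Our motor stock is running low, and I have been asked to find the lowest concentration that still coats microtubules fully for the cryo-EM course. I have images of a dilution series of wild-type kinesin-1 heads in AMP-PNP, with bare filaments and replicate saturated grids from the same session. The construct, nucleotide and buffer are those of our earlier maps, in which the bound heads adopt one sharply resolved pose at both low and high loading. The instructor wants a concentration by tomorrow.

The main job is to compare the 80 Å layer line at each dilution with the saturated control, taking a square root to turn intensity into occupancy.

That reading would mislead me if a mutation or a different nucleotide let attached heads wobble, since motion weakens the line just as empty sites do. I would then need real-space density to judge coverage. Here, though, our maps already show rigid binding under these exact conditions, at low loading as well as high. Only concentration changes, so the line is a suitable measure and I can use the ordinary procedure.

1. I'll look through the micrographs, discard broken or flattened microtubules, and note how many I remove. Whether a filament looks coated will play no part in the choice.

2. I'll cut straight segments of equal length and match the sets for protofilament number and defocus, so that imaging differences do not pass for binding differences.

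3. For each grid, I'll sum the power spectra from equal numbers of segments, keeping the image scaling consistent. Integrating the 80 Å line and subtracting the neighboring background gives its intensity, I.

4. I'll confirm that the bare filaments contribute very little at that position. If so, occupancy is approximately f = √(I/I_saturated). A line one quarter as strong as the control therefore means that about half the sites are filled.

5. I'll bootstrap over micrographs for error bars and use the variation among saturated grids to decide what counts as full coverage.

6. I'll plot occupancy against concentration and pick the lowest point that lies convincingly on the plateau. If that point is borderline, I'll take the next one up to allow for student pipetting.

The instructor will get that concentration and the plot. Nothing here calls for extra density analysis or for spending scarce motor on a pelleting assay.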